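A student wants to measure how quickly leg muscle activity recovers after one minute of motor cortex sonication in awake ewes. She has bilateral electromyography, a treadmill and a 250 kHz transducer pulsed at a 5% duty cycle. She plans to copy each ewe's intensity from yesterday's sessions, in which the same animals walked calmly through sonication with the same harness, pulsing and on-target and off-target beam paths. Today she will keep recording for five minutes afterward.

Muscle amplitude during steady walking can be written as A(t) = B × [1 + m(t)] + D(t), where B is baseline, m is fractional modulation and D is activity caused by disturbance.

The last term becomes a concern when intensities are inherited from anesthetized work. Awake sheep may then shake their heads or start suddenly, and each needs its dose lowered until it is undisturbed. These intensities, however, come from the same ewes walking calmly under identical exposure. Their tolerance is already known, so D can be taken as zero and the student can keep her settings.

Rearranging gives m(t) = [A(t) − B] / B. She should therefore rectify each signal, average it in 30-second segments, subtract the baseline mean, divide by that mean and multiply by 100. As usual, she should randomize on-target, equally intense off-target and no-ultrasound runs, and exclude unrelated movements using video.

A contralateral decrease confined to on-target runs can then be read as suppression. Recovery time is the interval from the end of sonication until amplitude returns to the control range and stays there.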